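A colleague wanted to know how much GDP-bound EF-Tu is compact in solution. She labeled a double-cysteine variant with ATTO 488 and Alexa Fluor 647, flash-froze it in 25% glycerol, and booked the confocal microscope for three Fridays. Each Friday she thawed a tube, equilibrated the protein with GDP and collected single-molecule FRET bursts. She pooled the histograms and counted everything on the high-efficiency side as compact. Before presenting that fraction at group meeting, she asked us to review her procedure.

The fraction is not ready to present, because every measurement used thawed protein. EF-Tu carrying these dyes can acquire a population at E = 0.9–1 after freezing and thawing, despite glycerol and rapid cooling. It appears unpredictably, so any of her tubes could be affected.

Her counting would absorb it unnoticed. From E = 1/[1 + (R/R₀)⁶] with R₀ = 53 Å, dye separations of 62 Å and 41 Å place the open and compact states near 0.28 and 0.82. The artifact can merge with the upper peak. An artifactual fraction f makes a true compact fraction p read as f + (1 − f)p, so a hypothetical 20% artifact would turn 25% into 40%.

She should repeat the work as follows.

1. Label a small batch shortly before each Friday, ideally from recently purified protein. Keep it unfrozen, on ice and dark, and measure promptly. This change matters most.
2. Incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, since measuring straight after adding GDP overstates the compact fraction. Dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA.
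3. Record never-frozen reference replicates with GDP and with a nonhydrolyzable GTP analog.
4. Start each session, and test any thawed backup, with GDP. Select doubly labeled molecules and compare the fraction above 0.9 with the reference. Relabel if the increase exceeds the variation among fresh replicates.
5. Confirm that the analog shifts the population toward compact, and reproduce the result in at least three measurements from two purifications.

Deleting bursts above 0.9 would not rescue her data, because real compact molecules contribute there too. The artifact is a practical observation whose cause, frequency and size are not established. Her tubes may be fine, but she needs the fresh reference to find out.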